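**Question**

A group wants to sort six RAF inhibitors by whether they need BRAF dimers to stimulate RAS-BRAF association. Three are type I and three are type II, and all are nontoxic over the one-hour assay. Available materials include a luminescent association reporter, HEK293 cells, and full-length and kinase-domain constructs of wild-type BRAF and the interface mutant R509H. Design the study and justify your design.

**Model answer**

Dying cells would be the commonest concern with a falling luminescent signal, but these compounds are nontoxic over the assay.

The subtler issue is that necessity will be inferred from one supposedly selective variant. Because a protein's activities are built on the same structure, disabling one often harms another, and the combined damage is mistaken for a single effect. HIV integrase mutants chosen for lost RNA binding also lose a host protein partner, so their defects overstate the case for RNA.

In this study, the partner that must be retained is the inhibitor. Which compounds suffer can't be deduced, but it is known that R509H weakens type I binding about four- to sevenfold while leaving type II binding normal. Simply scoring responses would push type I compounds into the "needs dimers" group.

I would therefore begin by measuring binding of all six to both purified kinase domains. Using a fluorescent ATP-site tracer, with its Kd determined for each protein, I would calculate Ki = IC50 / (1 + [tracer]/tracer Kd). Next I would titrate cellular dimerization and association, widening the range wherever affinity drops. I would classify a compound only if it occupies the mutant comparably yet fails to dimerize it, and leave the others unassigned.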